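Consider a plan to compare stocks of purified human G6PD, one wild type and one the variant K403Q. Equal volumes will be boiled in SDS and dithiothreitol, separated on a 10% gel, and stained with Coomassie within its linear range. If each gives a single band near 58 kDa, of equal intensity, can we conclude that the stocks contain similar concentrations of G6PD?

Matching appearances can conceal a later failure, as when the actin cones that separate fruit fly sperm travel normally without wrapping the cells in membrane. G6PD bands can mislead too, when surviving assemblies are taken as evidence of function. Loaded unboiled without SDS or reductant, wild type is mostly monomer, whereas K403Q can persist as a slow, inactive dimer. Such gels call for a separate lane fraction for each dimer band, with excess slow dimer read as a defect and checked by assay, since laboratories report differing results.

These samples, however, are fully denatured. No assemblies survive to be misread, and each protein collects in one band whose intensity reflects its amount. Subtract background, compare the two bands as usual, and conclude that the concentrations are similar.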